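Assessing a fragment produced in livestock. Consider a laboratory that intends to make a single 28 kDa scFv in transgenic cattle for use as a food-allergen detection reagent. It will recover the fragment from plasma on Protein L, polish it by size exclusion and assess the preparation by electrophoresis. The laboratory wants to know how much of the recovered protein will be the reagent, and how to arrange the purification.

An eluate's bands represent everything that survives capture and washing. For one tandem scFv from bovine plasma, these include bovine IgG, albumin–product complexes and a kappa-chain species near 50 kDa, although Protein L nominally ignores bovine immunoglobulin. Flowing that eluate through Protein G removes most IgG. Size exclusion reduces albumin but leaves kappa chain with the monomer.

For other fragments, this pattern isn't established. Run a little eluate through Protein G and compare bovine IgG and scFv in load and flow-through, correcting for dilution. Adopt the step when IgG drops and the scFv passes.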